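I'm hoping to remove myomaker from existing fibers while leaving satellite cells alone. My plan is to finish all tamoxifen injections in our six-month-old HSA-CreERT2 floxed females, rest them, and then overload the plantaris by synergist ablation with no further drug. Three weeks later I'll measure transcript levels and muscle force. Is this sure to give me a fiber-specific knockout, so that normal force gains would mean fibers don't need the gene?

It is the right schedule to try first, but it comes with no guarantee. In this model, whole-muscle myomaker mRNA stays undiminished when tamoxifen ends before the operation, whereas further dosing lowers it. That loss probably reflects recombination in nuclei from satellite cells, though cumulative dose and the interval before harvest differ too. Not every lab gets the same result, so validate your colony this way.

First, inject 0.075 mg/g intraperitoneally once daily for five days. Two weeks is a sensible precautionary length for your rest period.

Second, isolate fibers from unoperated mice and confirm by PCR that the allele is efficiently deleted. Whole-muscle mRNA after overload can't do this job, since it can stay high despite successful deletion in fibers.

Third, set up a pilot with your schedule, a vehicle control, and a schedule that spreads the same total dose across the periods before and after surgery. Compare myomaker mRNA in the overloaded muscles to learn whether timing matters in your hands.

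Fourth, sort unfused myogenic cells 3–7 days after surgery, keeping the differentiating ones, and test them for the deleted allele. If it appears there only with continued dosing, the later doses sacrifice specificity. If it appears only in fibers, progenitors seem to be spared, although their nuclei might recombine once inside a fiber.

Fifth, measure myomaker expression in isolated fibers during overload and at your endpoint. Incoming nuclei with intact alleles can put back what you removed.

The second and fifth steps matter most for your conclusion. Normal force gains are inconclusive if the initial deletion was weak or expression substantially returns. Go ahead with your schedule, and make those two measurements a condition of reporting that fibers can do without the gene.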